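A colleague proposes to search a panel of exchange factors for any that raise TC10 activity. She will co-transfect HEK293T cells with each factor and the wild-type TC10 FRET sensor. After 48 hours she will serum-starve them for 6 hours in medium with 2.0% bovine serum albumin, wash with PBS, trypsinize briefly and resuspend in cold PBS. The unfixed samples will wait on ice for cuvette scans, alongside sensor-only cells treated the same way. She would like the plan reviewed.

This harvest brings the TC10 sensor to baseline in HEK293T cells. That causes trouble when the proteins under test are inactivators (GAPs), because they would have no signal left to reduce. Those belong in attached, unstarved cultures.

Her panel, however, consists of activators, and she is looking for an increase. A low starting point is just what she needs, and several exchange factors do raise the TC10 signal in cells prepared this way. Moving to fixed monolayers would make her job harder, since the sensor there is already close to fully active.

Her control is also the right one. She should divide acceptor emission by donor emission for each tube and pick out the factors that exceed the sensor-only ratio, keeping starvation and chilling the same throughout. A factor that depends on serum or adhesion could go undetected, so an unchanged ratio should be recorded as no rise under these conditions.

The preparation fits the question, and she should run the panel as written.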